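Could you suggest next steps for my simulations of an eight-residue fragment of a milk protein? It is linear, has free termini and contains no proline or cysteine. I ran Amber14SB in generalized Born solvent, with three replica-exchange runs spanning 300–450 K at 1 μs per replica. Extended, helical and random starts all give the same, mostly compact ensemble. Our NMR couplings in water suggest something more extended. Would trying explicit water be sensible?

Yes, explicit water is a sensible next step. I would hesitate if this were a small head-to-tail ring, where closure can force neighboring ψ angles to turn together and leave every repeat behind the same barrier. Your chain is linear, so that constraint does not exist. For so short a peptide, agreement from very different starts on this timescale is good evidence of adequate sampling.

Begin with the routine checks. Remove the equilibration period, compare the first and second halves of what remains, and make sure the replicas travel up and down the ladder. Match the charges of the termini and side chains to your sample's pH.

Then rerun in explicit water, leaving Amber14SB unchanged so that you can attribute any shift to the solvent. Calculate the couplings frame by frame with a Karplus relation and average them, since a flexible peptide has no single structure to compare. If the ensemble expands and the couplings improve, the implicit solvent was contributing to the error. If the mismatch remains, examine the force field's backbone preferences next.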